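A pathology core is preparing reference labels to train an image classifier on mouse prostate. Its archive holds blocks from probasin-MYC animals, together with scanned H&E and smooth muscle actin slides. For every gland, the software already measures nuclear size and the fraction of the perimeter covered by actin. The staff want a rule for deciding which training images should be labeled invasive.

The rule follows from the order in which a gland changes.

It begins as prostatic intraepithelial neoplasia (PIN), with muscle, basal cells and very large nuclei. It then turns cribriform, often losing almost all its muscle but keeping scattered basal cells. Buds next enter the stroma, and finally infiltrating glands have no basal layer.

Actin coverage therefore approaches zero on both sides of the boundary we want, so thresholding it overcalls cancer. Nuclear atypia falls from PIN to microinvasion before rising in large tumors, so demanding big nuclei loses the earliest cases.

That leaves position and basal cells. Add an adjacent p63 or keratin 5 slide, verified against benign glands, and define the label as follows.

Definite carcinoma = infiltration of stroma or fat AND complete absence of basal cells.

A thin slice can miss sparse cells, so absence needs a second level. Small stromal buds get their own label, apparent microinvasion, with basal status attached.

This sequence rests on descriptive work in FVB mice. Measure your own overcalling by labeling a subset both ways.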